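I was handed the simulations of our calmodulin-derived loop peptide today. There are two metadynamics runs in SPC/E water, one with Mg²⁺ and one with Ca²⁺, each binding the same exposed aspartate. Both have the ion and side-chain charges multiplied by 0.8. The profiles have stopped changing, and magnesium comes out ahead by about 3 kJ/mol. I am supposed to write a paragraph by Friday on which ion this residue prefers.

I can't credit that gap to the peptide yet. A shared factor of 0.8 can describe Mg²⁺ acceptably while underbinding Ca²⁺, producing about this much false preference even in converged runs. I need to simulate each ion with acetate and match its standard binding free energy to experiment. I'll start at 0.80 for magnesium and 0.85 for calcium, scaling the partner too. The evidence for 0.85 is thin, so I'll adjust it if acetate disagrees. Then I'll rerun the peptide and claim only a preference that clearly exceeds acetate's.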